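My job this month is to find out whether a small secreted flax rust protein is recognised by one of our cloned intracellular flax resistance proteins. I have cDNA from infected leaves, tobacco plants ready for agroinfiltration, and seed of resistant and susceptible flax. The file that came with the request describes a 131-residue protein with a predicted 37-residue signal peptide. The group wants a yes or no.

A quick test of residues 38 to 131 could have me reporting no for a protein that really is recognised. Predictions beyond roughly 30 residues deserve suspicion, and the last few residues removed might be needed for stability or recognition. The intact protein might work well, but some effectors respond only once their signal peptide is gone, so I need both kinds of construct from the outset.

First I will clone the whole reading frame from cDNA. From it I will amplify versions starting at nucleotides 61, 79, 97 and 112, each with an added ATG and the native stop. These remove 20, 26, 32 and 37 residues. If a second predictor suggests another site, I will include that too.

Full length and truncations will share a vector and be infiltrated with and without the resistance gene, next to a known recognised pair. Any form giving reproducible necrosis that requires the gene supports a yes, although it will not locate natural cleavage. I will retest negatives in both flax lines, where a weak response might show.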